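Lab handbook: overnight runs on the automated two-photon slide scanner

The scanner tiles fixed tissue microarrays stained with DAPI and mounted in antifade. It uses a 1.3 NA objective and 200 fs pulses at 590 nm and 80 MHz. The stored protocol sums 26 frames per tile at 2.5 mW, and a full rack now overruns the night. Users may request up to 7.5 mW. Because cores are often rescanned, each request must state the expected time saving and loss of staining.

Applicants usually cube the power ratio, predicting 27-fold faster fading and triple the bleaching per tile. That exponent is borrowed from other dyes. Mounted DAPI under these conditions appears to have a bleaching exponent b above 1 but at most 2, and a signal exponent s near 1.7.

1. Estimate the fading rate as r^b, where r is the power ratio. Tripling gives 3–9 times faster fading.
2. Divide the frame count by r^s, because brighter frames reach the photon target sooner. About four may suffice.
3. Estimate bleaching per finished tile as r^(b−s), or 0.5–1.4 times the present amount. Budget for the top figure.
4. Measure signal per frame, S, against power on a spare array, since saturation above roughly 7 mW erodes the saving.
5. Record the fading rate per frame, k, on fresh cores at three or more powers, because these exponents rest on little evidence. The slope of log k against log power is b.
6. Request the fastest setting with acceptable k/S, which is the bleaching cost per photon, after inspecting tiles at matched counts.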